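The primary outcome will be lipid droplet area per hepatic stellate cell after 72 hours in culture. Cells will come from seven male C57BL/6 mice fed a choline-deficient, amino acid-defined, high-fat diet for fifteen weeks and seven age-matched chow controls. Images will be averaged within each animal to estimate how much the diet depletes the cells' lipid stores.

Sterile handling sufficient for chow mice consistently leaves bacteria in antibiotic-free preparations from this diet. Although that knowledge is limited to one facility and the route of entry is undetermined, we will guard against losing cultures.

In both arms, each buffer after the initial EGTA perfusion will carry penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL to reduce contamination. Final suspensions will be inspected and cultures checked daily. We will report and exclude contaminated preparations, then compare the remaining animal means.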